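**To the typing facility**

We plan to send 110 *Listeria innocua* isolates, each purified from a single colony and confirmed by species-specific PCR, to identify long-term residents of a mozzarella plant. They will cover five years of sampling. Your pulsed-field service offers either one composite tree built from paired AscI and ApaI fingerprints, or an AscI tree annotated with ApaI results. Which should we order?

**Reply**

Mixed cultures are the usual concern, but your single-colony purification deals with that.

The options differ in what a sample must produce to appear at all. Whenever admission depends on a property that certain true cases lack, those cases are lost together. Drug-site mapping suffers from this: accepting only sites where the drug displaces a chemical probe can discard real pockets for weak drugs.

Our composite tree needs ApaI bands, and some *L. innocua* clones yield no usable pattern despite excellent AscI results. Methylation may be responsible, though that is untested. These clones can be the dominant residents, so the composite could make an enduring contamination look like a series of brief visits.

Order the AscI tree. We will keep every isolate with an acceptable pattern, and repeat ApaI failures once from fresh plugs beside an ApaI-cutting control. Provided that the control works and AscI digests the same plug, a second failure will be recorded in the pulsotype as "ApaI non-typeable". We will mark any persistence call that rests on one enzyme.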